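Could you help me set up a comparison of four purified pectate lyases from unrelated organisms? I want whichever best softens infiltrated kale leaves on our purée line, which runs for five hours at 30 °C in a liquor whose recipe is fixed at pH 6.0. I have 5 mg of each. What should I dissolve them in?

Testing diverse candidates in one medium often misleads, because it hides what each could do under conditions that suit it. With pectate lyases, an unsuitable buffer pH can all but abolish leaf maceration, and some of yours may well be held back at 6.0.

However, they would be held back just as much on your line. An enzyme that excels at another pH is of no use to you, so the handicap can't lead you to the wrong choice.

Put all four in the process liquor at a common 0.4 mg/mL. Infiltrate kale beside liquor-only patches, hold for five hours at 30 °C, and choose the enzyme that softens it most.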